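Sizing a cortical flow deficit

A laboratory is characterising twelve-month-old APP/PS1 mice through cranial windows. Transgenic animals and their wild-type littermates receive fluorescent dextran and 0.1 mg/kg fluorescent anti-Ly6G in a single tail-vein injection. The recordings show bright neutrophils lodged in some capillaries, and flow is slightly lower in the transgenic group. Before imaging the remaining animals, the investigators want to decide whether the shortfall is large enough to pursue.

A quick verdict that the deficit is mild could mistake partly rescued mice for untreated ones. Anti-Ly6G can increase flow in amyloid mice at doses that leave neutrophil numbers intact, probably by reducing integrin-mediated adhesion. Wild-types have roughly a tenth as many stalls and little to gain. Identical injections can therefore shrink the difference, and the neutrophils still lodged say nothing about those already released.

The remedy is to split the injection. Give dextran first, record resting flow, and count stationary shadows in the plasma. Calculate the deficit from this baseline. Add antibody last to identify cells, accepting that later stall counts and durations may be too low.

The effect rests on little evidence and is not seen consistently across laboratories, so test it locally. Follow the same vessels through the usual imaging period in both genotypes, include isotype controls, and test the genotype-by-treatment interaction. Until then, present the earlier recordings as the deficit after anti-Ly6G, which probably understates the untreated deficit.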